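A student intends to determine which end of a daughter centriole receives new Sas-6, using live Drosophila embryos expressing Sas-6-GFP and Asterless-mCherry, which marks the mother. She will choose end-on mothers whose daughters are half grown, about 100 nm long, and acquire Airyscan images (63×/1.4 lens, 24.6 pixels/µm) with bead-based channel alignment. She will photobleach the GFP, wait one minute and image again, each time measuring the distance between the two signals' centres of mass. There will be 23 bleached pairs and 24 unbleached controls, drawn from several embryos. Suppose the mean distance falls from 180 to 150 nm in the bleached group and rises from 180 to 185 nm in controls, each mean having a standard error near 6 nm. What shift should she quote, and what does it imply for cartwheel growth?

A daughter centriole grows at right angles to its mother, with its proximal end nearest the mother's wall. Bleaching erases the existing GFP signal, so the returning fluorescence marks newly added Sas-6. Proximal addition moves the GFP centre towards the mother, whereas distal addition moves it away.

A 100 nm daughter is below the Airyscan resolution limit, which might seem to make its ends indistinguishable. However, the centre of a spot can be located much more precisely than its structure can be resolved. The two ends lie roughly 50 nm either side of the original centre, so they predict opposite shifts that are large compared with the 6 nm standard errors.

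She should quote a control-corrected shift of (150 − 180) − (185 − 180) = −35 nm, that is, 35 nm towards the mother. Its standard error is roughly 12 nm if the four means are treated as independent, and probably smaller with paired analysis. This supports cartwheel growth by addition of Sas-6 at the proximal end, displacing older material outwards.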